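To measure how well an enzyme attaches phosphate to a protein, biochemists use gels that separate the tagged protein from the untagged. But protein manufactured in bacteria may be partly tagged already, probably by the bacteria themselves, and the enzyme gets undeserved credit. Any organism used as a standard tool can make its own unnoticed contribution to a result.

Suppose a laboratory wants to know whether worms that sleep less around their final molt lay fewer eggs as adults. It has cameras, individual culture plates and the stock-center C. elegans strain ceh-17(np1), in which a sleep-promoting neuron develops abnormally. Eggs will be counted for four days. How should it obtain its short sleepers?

The catalog worm, like the manufactured protein, has a history that shows up in the measurement. In this instance the contribution hides an effect: the stock rests about as much as normal worms, so the intended short sleepers would be nothing of the kind. And whereas preexisting phosphate can be measured and subtracted, this contribution must be bred out.

The strain carries a second mutation, fln-2(ot611), and it or another variant masks the sleep shortage. The laboratory should test all its strains for ot611, backcross to verified normal worms, and keep descendants with np1 alone. Before counting eggs, it should film normal, original and outcrossed animals, confirming reduced sleep in the last and checking whether longer activity brings longer naps, a response impaired in both mutants.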